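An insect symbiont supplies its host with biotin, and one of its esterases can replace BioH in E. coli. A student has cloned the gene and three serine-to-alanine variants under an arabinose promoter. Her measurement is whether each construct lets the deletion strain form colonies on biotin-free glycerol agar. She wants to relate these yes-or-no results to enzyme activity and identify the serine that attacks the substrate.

Let E be enzyme abundance, k activity per molecule, and D the required rate of biotin production. Growth needs roughly Ek ≥ D. A mutant retaining fraction f fails only when fEk < D. Discrimination therefore requires D/k ≤ E < D/(fk).

Because D is tiny, induction, which multiplies E about fiftyfold, can overshoot this window. She should score without arabinose, provided the wild type grows and the empty vector does not. Growth only after induction is then consistent with a lost nucleophile, although she must exclude instability using purified protein.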